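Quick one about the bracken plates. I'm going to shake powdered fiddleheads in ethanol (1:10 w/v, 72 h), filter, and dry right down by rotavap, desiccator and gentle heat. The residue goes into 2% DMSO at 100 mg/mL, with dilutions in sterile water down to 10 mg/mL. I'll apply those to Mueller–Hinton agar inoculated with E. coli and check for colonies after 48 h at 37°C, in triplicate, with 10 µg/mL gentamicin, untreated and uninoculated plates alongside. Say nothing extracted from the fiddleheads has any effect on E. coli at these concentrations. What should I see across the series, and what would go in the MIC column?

Let's follow the material from flask to plate. We start with ethanol, which could inhibit E. coli if enough stayed in the sticky residue. We would need a few percent at the agar, though, and rotavap, desiccator and heat should leave far less. Next we add DMSO at 2%, which E. coli tolerates. Water dilution takes that down to 0.2% at 10 mg/mL, and diffusion into the agar lowers it further, so neither solvent should create a false endpoint.

Then we ask what reaches the bacteria. Some waxes and pigments may precipitate, and whatever dissolves spreads into the agar, so our concentrations describe the solutions applied. That cannot change the outcome for an inactive extract, although we should avoid mistaking deposits for colonies.

We should therefore see growth at every concentration from 10 to 100 mg/mL, comparable to the untreated plates and with no dose trend. Gentamicin should suppress a susceptible strain, provided 10 µg/mL is its actual exposure, and uninoculated plates should stay clear. In the MIC column we write “>100 mg/mL (as applied; no inhibition at the highest concentration tested)”, since no MIC was reached.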